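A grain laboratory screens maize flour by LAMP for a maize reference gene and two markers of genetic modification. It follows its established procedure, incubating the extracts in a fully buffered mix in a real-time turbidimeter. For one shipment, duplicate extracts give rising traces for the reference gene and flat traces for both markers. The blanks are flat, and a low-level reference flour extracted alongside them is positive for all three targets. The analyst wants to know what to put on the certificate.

The right reading follows from the way amplification becomes a signal.

Start with the polymerase. Adding nucleotides to DNA releases both pyrophosphate and protons. If n is the concentration of nucleotides incorporated, each by-product grows roughly in proportion to n.

Follow the protons first. For a mixture with average buffer capacity B, the fall in pH is approximately a × n / B, where a is the acid released per nucleotide. An indicator that needs a fall of D therefore changes only when n exceeds D × B / a. For xylenol orange, D is nearly two units, from about 8.5 to below 6.7.

This leaves a range of n in which product exists but the colour stays negative. Because yield depends on both primers and extract, one target can land in that range while the others clear it. Assays read by pH consequently need each target checked in spiked sample material, with a second readout for weak or unchecked targets.

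Now follow the pyrophosphate. It precipitates with magnesium, and the instrument measures the resulting cloudiness as log10(initial transmitted light / current transmitted light). No pH threshold enters this expression. This laboratory measures turbidity in a buffered mix, so a shortage of acid cannot conceal its product, and the usual interpretation applies.

1. Accept the run, because the blanks stayed flat and the low-level flour was detected for every target.
2. Accept the shipment extracts, because the maize gene shows that they contain amplifiable DNA.
3. Compare each marker trace with the established turbidity threshold at the cutoff time. Both are flat, so both are negative.
4. Check that the duplicates agree, as they do here.

The certificate should state that neither marker was detected, and give the procedure's detection limit. No additional readout is called for.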